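Dear student,

Seeing dark bacteria under the microscope, a hasty reader decides that a fluorescent wall-binding probe doesn't recognise them. Yet if EDTA was added to improve access, untreated cells may label well. Possibly it peels away binding sites or removes essential metal ions. Either way, a preparation can manufacture a negative.

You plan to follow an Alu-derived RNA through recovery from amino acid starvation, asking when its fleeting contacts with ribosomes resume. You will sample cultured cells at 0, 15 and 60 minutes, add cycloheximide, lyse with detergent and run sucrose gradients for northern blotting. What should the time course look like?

Your signal also depends on a tenuous attachment surviving treatment, and such attachments fail while the underlying structure looks fine. Read ribosomes for bacteria, RNA for probe, and lysis and spinning for EDTA. I expect polysomes to return while the RNA stays mostly light, suggesting, perhaps falsely, that it never rejoins them.

You can't skip fractionation as one skips EDTA, so fix the cells, and don't trust the customary light dose. Such an RNA can need about 2% formaldehyde for 10 minutes at room temperature. Quench with glycine and sonicate on ice, five times for 10 seconds, without fearing for the fixed polysomes. Before the time course, try fed cells at 0, 0.5, 1, 2 and 3%. Tolerate wider peaks, and pick the dose where the RNA's share at 40S and heavier stops growing, or the highest that still lyses efficiently.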